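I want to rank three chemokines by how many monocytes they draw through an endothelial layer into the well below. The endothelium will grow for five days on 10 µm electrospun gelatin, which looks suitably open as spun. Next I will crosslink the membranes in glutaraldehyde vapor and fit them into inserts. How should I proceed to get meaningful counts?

Your counts depend on pores that moist glutaraldehyde vapor can seal. Remake the membranes by depositing the gelatin onto roughly 175 µm of electrospun polyvinylpyrrolidone (PVP), then crosslink the pair over 25% solution for 90 minutes in a closed vessel in the hood. The PVP seems to capture the moisture, becoming a film while leaving the gelatin network intact. Use that film to support dry clamping, then dissolve it, quench and wash. This protection is not firmly established, so compare images and monocyte passage for unseeded membranes made with and without PVP before ranking chemokines.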